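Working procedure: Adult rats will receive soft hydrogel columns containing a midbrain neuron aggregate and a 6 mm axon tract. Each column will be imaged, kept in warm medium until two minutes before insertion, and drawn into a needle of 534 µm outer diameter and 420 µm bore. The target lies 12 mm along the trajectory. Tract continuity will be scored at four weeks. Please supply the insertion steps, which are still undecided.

Comments: Deterioration on the bench is the usual fear, but two minutes out of warm medium gives little opportunity for it. The less visible hazard comes from forcing a loaded, hollow shaft through something soft. Unless its entrance is blocked, a plug of that material can work inward and act as a second piston.

Your graft would sit between that plug of brain and the real plunger. Its cells and axons can be pressed together even while the hydrogel shell looks sound, and at four weeks you would score the damage as degeneration. A sealed, pre-slit sheath keeps tissue out until the needle is in position. Support for it is qualitative, so include the final check below.

1. Cut about 20 mm of polyurethane tubing, 559 µm inside and 686 µm outside. Heat-seal one end, trim the seal to 0.5 mm, and make three cuts through it parallel to the tubing.
2. Adjust in a gel phantom until the tip survives insertion but opens when gently pulled.
3. Load the graft deep end nearest the tip. Fit a sterile sheath, leaving bare shaft above it.
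4. Open the dura, descend fully and fix the needle rigidly.
5. Pull the sheath up to break the seal, then withdraw needle and sheath over a separately held plunger.
6. Euthanise the first few rats immediately. Immunolabel and clear 2 mm slabs containing the track, and compare cell body zones and axon lengths with the earlier images.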